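You might glance at ancient dental plaque DNA and announce that a gum bacterium has recently become more virulent. You would be misled. A sister species without certain virulence genes gets assigned to the same reference, and it is commoner among the old samples. The apparent evolution is a change of membership.

Now take a strip that separates plasma from blood. The plasma zone looks even, but a piece cut beside the red cells gives more protein than one cut farther along. The cause is unknown, so I claim only a shared pattern: samples bearing one label can represent different things.

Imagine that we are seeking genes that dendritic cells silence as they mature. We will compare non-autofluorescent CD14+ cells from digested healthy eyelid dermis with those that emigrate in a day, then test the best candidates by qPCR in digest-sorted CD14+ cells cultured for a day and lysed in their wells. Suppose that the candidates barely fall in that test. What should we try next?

Ask who gets counted each time. The wells keep everybody, whereas emigration cuts one piece from the population, as scissors do from the strip. And CD14, like that reference genome, accepts two relatives. If one stays in the dermis, its genes will seem silenced in emigrants and yet persist in the wells. We could spend months studying repression that never occurred.

No measured distance will standardise this cut, so we need a marker. CD14+CD1c− macrophages can stay behind, leaving CD14+CD1c+ dendritic cells as essentially the whole CD14+ emigrant population. Repeat the comparison with CD14+CD1c+ cells sorted from both preparations, each with its own fluorescence-minus-one control. Test your candidates in the digest's CD1c− fraction, where false hits should be concentrated. And since laboratories do not all find this split, digest the leftover dermis and verify that the CD1c− cells stayed.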